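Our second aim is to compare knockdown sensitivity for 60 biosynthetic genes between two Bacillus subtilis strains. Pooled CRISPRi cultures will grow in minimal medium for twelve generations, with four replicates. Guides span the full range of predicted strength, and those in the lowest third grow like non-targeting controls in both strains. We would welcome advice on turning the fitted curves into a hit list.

Reviewer's comment: Reducing a curve to one number makes me ask whether an effect in one small region could get lost. With the customary area score, the vulnerable genes are those so sensitive that nearly every guide depletes both strains fully. Their difference survives only at the weak end, which then needs its own score.

Your weak guides, though, are harmless in both backgrounds. Both curves start at normal fitness, leaving nothing at zero strength for an additional test to recover. Use area, calculated as the mean difference between fitted curves across strengths. Obtain 95% intervals that include replicate variation, and call candidates where the interval excludes zero.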